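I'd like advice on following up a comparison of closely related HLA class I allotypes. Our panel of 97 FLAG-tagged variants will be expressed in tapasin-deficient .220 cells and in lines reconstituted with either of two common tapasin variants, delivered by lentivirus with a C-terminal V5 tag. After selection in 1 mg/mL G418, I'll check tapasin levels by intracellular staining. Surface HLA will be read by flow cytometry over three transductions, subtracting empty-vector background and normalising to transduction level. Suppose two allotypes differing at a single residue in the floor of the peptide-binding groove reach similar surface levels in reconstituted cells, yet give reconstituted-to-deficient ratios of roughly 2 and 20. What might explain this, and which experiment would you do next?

Since the two allotypes reach similar levels with tapasin, the tenfold difference in ratio comes from the deficient cells, where one reaches about 50% of its reconstituted level and the other about 5%.

I did consider whether the V5 tag could distort this. A C-terminal tag can mask tapasin's dilysine ER retrieval signal, and intracellular staining shows abundance without proving function. But the tagged protein is absent from the cells in which your allotypes differ, and it evidently works well enough to raise one of them twentyfold. It might shift the absolute ratios, but cannot create that gap in the deficient cells. The other concern is that a 5% signal may lie near background, so the 20 could really be 15 or 30. Subtraction error is very unlikely to turn it into 2.

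The likeliest explanation is that this residue changes how well the molecule loads peptide unaided. Floor residues around the F pocket, such as 116, can affect both groove stability and binding of the peptide's C terminus. HLA-B*44:02 and B*44:05, which differ only at 116, are the familiar example. Your low-ratio allotype probably stays peptide-receptive and acquires stabilising peptides by itself, while the other is retained and degraded unless tapasin supports loading. Alternatively, it may leave the ER with weak peptides and be lost rapidly from the surface.

I would next do a pulse-chase with FLAG immunoprecipitation and Endo H digestion, comparing both allotypes with and without tapasin. I expect the high-ratio allotype to stay Endo H sensitive in deficient cells and mature after reconstitution, while the other matures in both. If both exit the ER normally, measure surface decay after brefeldin A. Heating lysates before W6/32 capture would then tell you whether poorer peptide loading underlies the defect.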